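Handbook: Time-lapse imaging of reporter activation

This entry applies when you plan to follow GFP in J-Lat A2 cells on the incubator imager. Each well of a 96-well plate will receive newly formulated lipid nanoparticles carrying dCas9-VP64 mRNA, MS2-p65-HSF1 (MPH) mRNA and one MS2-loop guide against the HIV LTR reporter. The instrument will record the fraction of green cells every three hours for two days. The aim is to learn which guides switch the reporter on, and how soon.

1. Formulate dCas9-VP64, MPH and guide at 0.8 : 0.00625 : 1 by mass. For 5 µg of guide, use 4 µg of dCas9-VP64 mRNA and 31.25 ng of MPH mRNA. Equal masses would supply 160 times as much MPH relative to guide, and excess MPH can turn on the J-Lat reporter without a targeting guide. A camera records that GFP just as a cytometer would.

2. Prepare a scrambled MS2-loop guide in the same way, and plate it at every dose you use. The strength of the untargeted activation is not established, so no standard correction can replace these wells.

3. Include untreated wells on the plate. They show whether the scrambled mix raises GFP, but alone they cannot show that a guide works.

4. Apply one exposure and one GFP threshold throughout. At each time point, subtract the green fraction in the scrambled wells from that in the targeting wells. Read both strength and onset from this difference, since a climbing raw curve could belong to an inactive guide.

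5. If the scrambled curve climbs above the untreated curve, reduce MPH first. Package the three RNAs separately, dilute only the MPH particles, and image targeting and scrambled wells at each dilution. Adding less of the complete mix would leave the proportions unchanged.

6. Choose a ratio that preserves the targeted response with little background. Co-encapsulate the RNAs at that ratio and titrate the total dose, so that the working dose is set with the particles you will actually use. If background survives the MPH reduction, examine the RNA dose, the particles and the scrambled sequence.

7. Keep the guides whose curves separate clearly from the matched scrambled curve, and report the time of that separation as their onset.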